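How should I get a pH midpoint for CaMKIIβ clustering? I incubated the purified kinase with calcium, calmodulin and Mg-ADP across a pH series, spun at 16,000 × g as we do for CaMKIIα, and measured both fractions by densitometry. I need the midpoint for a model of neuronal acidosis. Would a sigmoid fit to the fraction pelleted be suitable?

Collect new data before fitting. Your spin suits α but loses most β clusters to the supernatant, likely because they're smaller or less dense, so the midpoint would be unreliable. Pre-clear your kinase for 45 min at 100,000 × g, redo the series, and pellet for 30 min at 100,000 × g. Run both spins at 4 °C. Fit pellet/(pellet + supernatant), using non-induced controls to establish background. Recovery may not be equal at every pH, so check whether a different spin time shifts the midpoint before putting it in your model.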